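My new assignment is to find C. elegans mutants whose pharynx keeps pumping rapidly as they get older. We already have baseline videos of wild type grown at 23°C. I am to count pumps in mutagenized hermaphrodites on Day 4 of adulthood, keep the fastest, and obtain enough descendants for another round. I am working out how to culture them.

My keepers will be nearly out of sperm, so they need Day 1 males. Relying on males alone could cost me offspring, though, because brief early FUdR treatment can improve late mated fertility despite its usual role in blocking hatching. I will apply 25 µM from 48 to 72 hours after egg preparation, wash onto seeded, drug-free plates, then select and mate at 144 hours. The evidence is sparse, so I will first count viable progeny from pulsed and untreated wild type, each with and without males.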